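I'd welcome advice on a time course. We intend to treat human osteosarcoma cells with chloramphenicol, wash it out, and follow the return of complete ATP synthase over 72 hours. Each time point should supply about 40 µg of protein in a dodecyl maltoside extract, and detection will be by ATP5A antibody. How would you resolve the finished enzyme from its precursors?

Many would fret about having so little material, but 40 µg is ample when a lane takes 5–10. I would think harder about the fact that your precursors are also what the product looks like when broken. Analytical treatments can strip off the less secure parts of a structure, leaving an absence that seems biological. Bacteriologists see something similar when EDTA, added to open up cell surfaces, stops a wall-binding probe from labelling certain species, perhaps by carrying off its binding sites.

On a blue-native gel, Coomassie can free F1 from finished synthase. You would take that for F1 still awaiting Fo, so recovery could look slow or incomplete. The error needn't be constant over time, and no choice of detergent excludes it while the dye stays.

Run the whole series by high-resolution clear-native PAGE, without Coomassie in any solution. Use 3–12% gels at 4°C, with 0.05% deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. Plot the roughly 610 kDa band as a share of total ATP5A, alongside untreated cells, which should have almost no free F1.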